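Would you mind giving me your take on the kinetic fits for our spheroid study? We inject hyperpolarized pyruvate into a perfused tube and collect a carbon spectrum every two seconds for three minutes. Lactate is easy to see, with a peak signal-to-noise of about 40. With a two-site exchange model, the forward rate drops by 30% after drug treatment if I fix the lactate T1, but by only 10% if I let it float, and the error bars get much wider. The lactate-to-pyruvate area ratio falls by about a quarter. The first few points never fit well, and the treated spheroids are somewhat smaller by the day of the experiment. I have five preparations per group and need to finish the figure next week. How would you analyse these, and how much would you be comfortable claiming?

I would make the lactate-to-pyruvate area ratio, normalized to viable cell mass, the main result, with the fits as support. For now you can say that lactate labelling is about a quarter lower in treated preparations, but not that each cell converts pyruvate more slowly. A 9% smaller diameter means 25% less volume, so size alone could explain the effect if you loaded equal numbers of spheroids.

The fits probably disagree because the forward rate and lactate T1 trade off against each other. Fixing T1 hides that uncertainty, so neither 30% nor 10% deserves to be the headline. The area ratio also depends on lactate loss, so its agreement with the fixed fit is not independent confirmation.

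This week I would do the following.

- Normalize each preparation to DNA, protein or viable cell count if you kept material. Otherwise, use spheroid number and volume from images, noting that volume includes any dead core.
- Use the measured pyruvate curve as the input and fit only lactate. The early misfit is probably inflow and mixing, which this largely handles without discarding points.
- Fit all ten datasets with one shared effective lactate decay rate and individual forward rates, omitting the reverse rate. That decay includes pulsing and washout, so a literature T1 is unsuitable.
- Refit with a separate decay rate for each group, and see whether the treatment effect survives. Report this as a sensitivity check.
- Compare groups with the preparation as the unit, using a Welch test on log ratios, or a paired test if batches were matched. Give the 95% confidence interval.

For the figure, show representative curves with fits, all ten area ratios before and after normalization, and spheroid size.

If the normalized interval excludes no change, I would claim reduced pyruvate-to-lactate labelling per unit biomass, without attributing it specifically to LDH or transport. Otherwise, report the overall change and say that it cannot be separated from reduced growth.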